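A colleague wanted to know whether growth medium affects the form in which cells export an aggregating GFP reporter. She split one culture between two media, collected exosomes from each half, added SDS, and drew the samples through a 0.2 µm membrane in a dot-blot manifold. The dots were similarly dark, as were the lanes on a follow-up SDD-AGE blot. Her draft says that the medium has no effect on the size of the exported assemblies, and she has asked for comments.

The conclusion goes beyond these measurements. A filter trap favors large aggregates and lets small ones through. SDD-AGE offers little independent support, since it also loses SDS-sensitive assemblies and poorly distinguishes small oligomers. The two media could yield very different amounts of dimer or trimer without either assay showing it.

The main revision is to cross-link the exosomes while they are still intact. She should suspend them in amine-free PBS and adjust them to equal reporter content. Each 10 µL sample receives 5 µL of freshly diluted 0.015% glutaraldehyde, for a final 0.005%. After 15 minutes at 37°C, she should quench with 1 µL of 1 M Tris-HCl at pH 8, and only then denature in SDS sample buffer. A 4–12% Bis-Tris gel, wet-transferred to PVDF with its top included, is then immunoblotted.

She also needs cells in which the reporter is entirely soluble, with both their lysate and their exosomes cross-linked. The lysate guides a glutaraldehyde titration: it must stay monomeric at a dose that exposes oligomers in the test samples. The exosomes reveal whether packaged soluble protein smears, which can happen despite a clean lysate. A smear is therefore insufficient evidence of aggregates.

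Untreated aliquots should confirm equal reporter loading and the presence of a vesicle marker. An aliquot sonicated before cross-linking tests whether the bands depend on confinement. Cross-linked donor lysates, at 10 µg of total protein, give context but cannot stand in for exosomes.

For several independently split cultures, she should report the proportions of monomer, discrete oligomers, and larger material, estimating subunits as apparent band mass over apparent monomer mass. These are relative patterns, since partial cross-linking makes assemblies look smaller and bound proteins can move bands. Long polymers still need SDD-AGE. Support for the approach is limited, so reproducibility matters, and any later claim about seeding will also require particle counts.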